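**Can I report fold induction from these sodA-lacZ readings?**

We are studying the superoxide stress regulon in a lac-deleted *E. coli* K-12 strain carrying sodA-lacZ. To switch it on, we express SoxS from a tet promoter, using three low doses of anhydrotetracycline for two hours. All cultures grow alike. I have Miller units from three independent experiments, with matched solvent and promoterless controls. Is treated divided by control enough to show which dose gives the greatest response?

**Accepted answer:** Yes, that calculation suits your experiment.

The ratio can mislead when this regulon is induced with oxidants such as plumbagin. Those chemicals can reduce β-galactosidase activity even as transcription rises, and the loss varies between agents. One would then compare mRNA and test each chemical on preformed enzyme and an unregulated fusion. You are producing the activator directly with low doses of anhydrotetracycline, however, so the promoter turns on without an oxidant challenge. That source of error is absent.

Make sure the reactions were read within their linear range. At each dose, subtract the matching promoterless value from the reporter value, and do likewise for the solvent control. Divide the corrected treated activity by the corrected solvent activity within each experiment. Then plot the three ratios and their mean against dose.

Give the induction time in the legend, because LacZ present at the start still contributes to the reading. If the top two doses differ by less than the replicate variation, say that you cannot distinguish them.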